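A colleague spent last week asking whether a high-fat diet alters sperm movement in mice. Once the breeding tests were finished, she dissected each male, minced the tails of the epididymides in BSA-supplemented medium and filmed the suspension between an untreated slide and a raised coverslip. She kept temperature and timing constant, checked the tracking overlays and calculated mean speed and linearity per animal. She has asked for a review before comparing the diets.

Track speeds describe swimming only when the heads are free to travel. That condition fails for most freshly ejaculated mouse sperm, which anchor to glass despite BSA and require a nonstick surface proven on the same kind of sample. Although these males had bred, the filmed cells were taken from the epididymis. In albumin, fewer than about one in ten such cells should adhere.

Her untreated glass was therefore appropriate, and there is no reason to coat it and repeat the recordings. She should proceed with the diet comparison using her per-animal means.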